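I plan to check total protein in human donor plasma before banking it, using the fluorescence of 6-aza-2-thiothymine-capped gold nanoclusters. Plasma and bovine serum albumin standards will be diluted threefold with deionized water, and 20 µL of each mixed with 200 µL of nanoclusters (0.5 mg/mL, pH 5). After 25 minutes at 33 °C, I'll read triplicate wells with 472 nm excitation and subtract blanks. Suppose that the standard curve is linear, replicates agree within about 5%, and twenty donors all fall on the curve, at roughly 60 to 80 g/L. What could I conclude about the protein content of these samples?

These nanoclusters brighten when bound protein restricts their surface ligands, so the question is whether plasma and albumin standards produce comparable responses. Globulins need not respond gram for gram like albumin. However, an albumin-only response would give roughly 35 to 50 g/L, well below the observed values, so a large shortfall is unlikely unless another error offsets it.

Deionized water can also precipitate euglobulins. Threefold dilution leaves roughly 50 mM salt, so little should be lost before pipetting. Precipitation is more plausible in the acidic, low-salt well, but involves a minority of the protein, and appreciable clumping would tend to spoil replicate agreement.

Finally, plasma brings bicarbonate and anticoagulant that the standards lack, which could shift pH and emission. The overall 33-fold dilution leaves each below roughly 1 mM, a small load if the reagent is buffered. If it is unbuffered, the final pH of sample and standard wells should be compared.

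The reasonable conclusion is that these samples contain approximately 60 to 80 g/L total protein in bovine albumin equivalents, consistent with normal donor plasma. Identically diluted standards need no further correction when plotted at their original concentrations. The 5% agreement describes precision, so a biuret comparison would be needed before using borderline values for acceptance decisions.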